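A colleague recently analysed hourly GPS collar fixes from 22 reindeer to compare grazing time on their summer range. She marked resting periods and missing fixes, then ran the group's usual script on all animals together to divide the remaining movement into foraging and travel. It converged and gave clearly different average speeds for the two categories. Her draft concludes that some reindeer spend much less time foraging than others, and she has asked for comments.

Add a pooled hidden Markov model with focused search, broad search and transit before drawing this conclusion. A reindeer drifting among scattered plants moves faster than one working a rich patch, and a two-state fit may call that drifting travel. The resulting loss depends on each animal's habits, so equal foraging times can look unequal. Neither convergence nor separated speeds protects against this.

Keep rest and unreliable intervals as separate known states. Fit both versions with gamma step lengths and wrapped Cauchy angles fixed at mean zero, using some 25 random starts apiece. Inspect the distributions and overlay the labels on the tracks. The extra state earns its place if it captures coherent meandering and reserves transit for brisk, directed walking. A better BIC alone is insufficient. See also whether transitions to and from focused search pass through it.

The revision should give both search components and their sum per reindeer, and say which individual differences remain. Intermediate movement could still be slow travel, so grazing stays putative without collar video or accelerometers.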